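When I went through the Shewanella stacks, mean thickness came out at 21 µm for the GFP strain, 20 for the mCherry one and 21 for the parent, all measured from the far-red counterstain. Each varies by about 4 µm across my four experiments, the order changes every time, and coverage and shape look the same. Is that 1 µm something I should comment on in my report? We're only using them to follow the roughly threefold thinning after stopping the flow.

No, a 1 µm difference doesn't need explaining. It is well inside your 4 µm variation between experiments, the ranking changes each time, and coverage and shape agree. Because you measured all three from the same counterstain, differences in GFP and mCherry brightness don't enter into the comparison either. A threefold thinning takes you from about 21 to 7 µm, a loss of some 14 µm, so these strains are well suited to the job.

I would report the comparison once, as a control that worked: "The GFP, mCherry and parent strains formed biofilms of similar mean thickness (21, 20 and 21 µm respectively, measured by far-red counterstain in four independent experiments), with no apparent differences in coverage or morphology."

For the write-up:

- Give the spread alongside each mean, and say whether the 4 µm is a standard deviation or a range.
- Use the four experiments as your replicates, averaging the stacks within each first.
- If you include a figure, plot the four values for each strain so readers can see the overlap.
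- Express thinning relative to each experiment's own starting thickness, which allows for the variation between runs.

If you can, use the counterstain for the thinning measurements too. Oxygen falls once flow stops, and newly made GFP and mCherry need it to become fluorescent. There is no need to repeat the strain comparison.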